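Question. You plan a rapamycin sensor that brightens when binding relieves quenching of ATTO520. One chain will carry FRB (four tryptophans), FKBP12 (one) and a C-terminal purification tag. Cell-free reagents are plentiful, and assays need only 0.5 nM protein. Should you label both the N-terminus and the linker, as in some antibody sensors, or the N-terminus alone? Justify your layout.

Model answer. Suppressing two amber codons lowers full-length yield, but that hardly matters with ample reagents and so little protein needed.

The important difference is that one design adds another source of quenching. A sensor that brightens gains only from quenching that its ligand can undo. Whatever persists after binding dims both states and contributes nothing to the response.

Here the tryptophans provide quenching that rapamycin partly relieves. Two dyes may also quench each other, whether or not rapamycin is bound. That explanation is unproven, but a mid-linker dye does lower this pair's response, so the more elaborate design would make rapamycin harder to detect.

I would therefore label the N-terminus alone and put the tryptophan-rich domain directly after it, since tryptophan quenches only at close contact. The chain should begin with a short tag containing one amber codon for ATTO520. Next come about eight flexible residues, FRB, an unlabelled linker of about fifteen residues, FKBP12 and the purification tag. I would test it with 1 µM rapamycin against a solvent control, expecting roughly 1.5-fold brightening.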